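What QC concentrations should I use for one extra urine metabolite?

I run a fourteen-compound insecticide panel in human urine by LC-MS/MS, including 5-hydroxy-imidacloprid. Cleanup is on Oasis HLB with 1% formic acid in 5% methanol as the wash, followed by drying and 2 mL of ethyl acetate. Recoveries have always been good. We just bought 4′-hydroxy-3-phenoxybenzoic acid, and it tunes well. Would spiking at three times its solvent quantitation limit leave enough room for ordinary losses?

Compare at least two sorbent chemistries with all fifteen compounds before you pick any concentration. With your wash and eluent, budget for only about a tenth of that phenolic acid coming back from HLB, which would more than consume your threefold margin. Bond Elut Plexa can recover essentially all of it. However, Plexa can lose most of a polar neutral like your 5-hydroxy-imidacloprid, so do not switch untested.

1. Make a urine pool. On each sorbent, extract blanks, three aliquots spiked beforehand and three whose extracts you spike afterwards with the same amount.

2. Work out recovery as 100 × area when spiked beforehand / area when spiked afterwards. Where the blank contains a target, use its labeled analog. A result well over 100% points to interference.

3. Find anything missing by measuring the load effluent, the wash and an extra elution with methanol or ammoniated methanol. If it turns up in the effluent or wash, the sorbent did not hold it. If it turns up in the extra elution, ethyl acetate did not release it.

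4. Deal with big losses by changing the cartridge or trying another eluent. A larger spike makes the QC visible but leaves real samples just as hard to measure. If you must compromise, favor the compounds needing the lowest limits and give the others matching labeled standards.

5. Strengthen the wash from 5% methanol to 10%, 15% and onward, staying below the point where anything falls. Watch weak bases, which can wash out early in acid.

6. Test precision near the bottom of your range. In both dilute and concentrated urines, divide the post-extraction spike area by the solvent standard area to get the matrix factor. Set QCs using recovery × matrix factor. Heavy concentration can suppress around nine tenths of the signal even with full recovery.

These expectations have a narrow evidence base, so let your own numbers decide. They also do not imply that HLB fails with methanolic or basic eluents.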